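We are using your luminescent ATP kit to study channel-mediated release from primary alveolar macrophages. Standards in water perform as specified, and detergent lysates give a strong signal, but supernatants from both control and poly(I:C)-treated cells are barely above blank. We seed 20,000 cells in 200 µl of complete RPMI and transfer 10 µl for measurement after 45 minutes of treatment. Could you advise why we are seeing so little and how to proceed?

Most likely, the little ATP released is being diluted and degraded before you sample. Releasing 1% of the ATP in 20,000 cells gives only around 1 nM in 200 µl, and both serum enzymes and macrophage ectonucleotidases destroy it within minutes. Medium also dims the signal, and poly(I:C) may simply be a weak trigger.

For your next attempt:

1. Wash gently into 50 µl of warm, serum-free, phenol red-free HBSS containing calcium, magnesium and 10 mM HEPES, ideally with 50,000 to 100,000 cells per well.
2. Add 100 µM ARL 67156 to slow degradation, and rest the cells for 30 minutes, since washing itself releases ATP.
3. Stimulate and sample separate wells at 2, 5, 15 and 45 minutes. Include vehicle and a hypotonic positive control (buffer diluted 1:1 with water).
4. Spin briefly in the cold and read promptly against standards in matching buffer.

To locate the loss quickly, spike 100 nM ATP into water, complete medium and medium over cells, then read immediately and at 45 minutes. An immediate shortfall indicates interference, while a decline indicates degradation.

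If signals remain low, add a non-lytic luciferase reagent directly to the cells and read continuously. If only the hypotonic control responds, try poly(I:C) as overnight priming before an acute trigger for your channel, checking LDH to exclude lysis. If your channel is CALHM6, which must first be induced and releases ATP slowly, instead pilot a three-hour collection in normal calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 present throughout.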